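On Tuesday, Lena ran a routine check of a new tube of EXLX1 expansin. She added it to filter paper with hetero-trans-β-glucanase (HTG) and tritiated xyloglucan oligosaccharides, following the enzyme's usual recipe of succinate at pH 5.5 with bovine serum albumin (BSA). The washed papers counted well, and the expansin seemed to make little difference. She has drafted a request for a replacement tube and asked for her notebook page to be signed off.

Hold the request, because fully active expansin would be expected to behave this way. The recipe uses HTG's optimum pH, at which stimulation by expansin is insignificant. Stimulation is strongest at pH 4.5 and moderate at 6–6.8. Nobody knows why it dips in between, and expansin's own broad pH range gives no warning.

Lena should repeat the check at 4.5, 5.5, 6 and 6.8, with triplicate expansin and buffer reactions at each, including a trusted fresh preparation if she has one. She should subtract inactive-HTG blanks and divide each expansin mean by its buffer mean. The pH with the greatest repeatable ratio becomes her working condition, provided the counts stand well clear of background. Published support is slight, which makes this scan worth doing.

She was right to include BSA and should not drop it to coax out an effect. It appears to stop HTG being immobilised on cellulose, and without it an inert protein might pass for expansin. If stimulation appears, rises with dose and persists with much more BSA, she can keep the tube.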